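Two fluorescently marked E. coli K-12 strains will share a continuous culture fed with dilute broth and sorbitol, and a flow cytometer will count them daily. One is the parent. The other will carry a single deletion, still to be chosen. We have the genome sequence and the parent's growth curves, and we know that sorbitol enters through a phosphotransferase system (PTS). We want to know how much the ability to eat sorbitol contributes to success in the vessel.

Start from what moves the counts. Both strains wash out at the same rate, so the log of the mutant-to-parent ratio changes at a rate equal to their difference in growth rate.

Let sorbitol add b to the parent's growth rate. Suppose the mutant keeps a fraction f of that benefit and suffers an extra inhibition h. With roughly constant rates over time t,

ln(CI) = −[(1 − f)b + h]t,

where CI, the competitive index, is the final mutant-to-parent ratio divided by the starting ratio. To read b from the counts, you need f and h near zero.

Removing the transporter does not ensure that f is zero. PTS transporters overlap in specificity, so another may supply the intact enzymes, hiding most or all of b. Removing an irreplaceable enzyme stops use whichever way the sugar enters. Trapped sugar phosphate may then raise h, but inhibition can be measured separately. The procedure follows.

1. Map the pathway and delete, in frame, the first dedicated enzyme with no likely substitute. Here the candidate is srlD, encoding sorbitol-6-phosphate dehydrogenase. Search your genome for counterparts first.
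2. Test f by incubating washed cells with sorbitol as sole carbon source, beside parent and no-carbon controls. Allow about 72 hours, since slow use can take two days to show.
3. Test h by growing each strain in broth with and without sorbitol. Calculate R = growth-curve area with sugar / area without. Beyond replicate variation, a mutant R above one suggests residual use, and one below one indicates inhibition.
4. If it is inhibited, seek a lower concentration that still benefits the parent.
5. Confirm normal glucose growth and rescue by a restored gene.
6. Run the vessel with and without sorbitol, keeping the broth in both feeds. CI should stay near one without it.

If inhibition persists, the counts estimate b + h, so report lost nutrition and sugar sensitivity combined.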